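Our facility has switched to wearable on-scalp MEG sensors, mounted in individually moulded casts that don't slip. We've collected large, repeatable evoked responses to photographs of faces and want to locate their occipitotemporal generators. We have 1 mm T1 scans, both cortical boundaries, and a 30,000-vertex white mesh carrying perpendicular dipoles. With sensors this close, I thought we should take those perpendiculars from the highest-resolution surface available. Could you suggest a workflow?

Build the directions from both boundaries. A more detailed white surface would reorient your dipoles by approximately 10°, short of the 15° or so that MEG can typically detect. Connecting each white vertex to its pial counterpart reorients them by approximately 25°, and that is where I would expect improved evidence.

First, carry the vertex selection and triangulation of your reduced white mesh over to the pial surface, so that every point keeps its partner. Next, divide each pial-minus-white displacement by its length. Assign these directions to the existing white locations and recalculate the forward model. Invert the face responses under the old and new models, treating a free energy advantage greater than 3 as meaningful.

These expectations rest on limited work with cryogenic systems, so calibrate the angle for your array. Simulate cortical patches at your signal-to-noise ratio, invert with directions rotated in 7° increments, and find where free energy drops 3 below the true model's. Compare that threshold with the mean angle between any two candidate directions, using atan2(‖a × b‖, a · b) with both pointing outward. A candidate below the threshold is unlikely to repay the work.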